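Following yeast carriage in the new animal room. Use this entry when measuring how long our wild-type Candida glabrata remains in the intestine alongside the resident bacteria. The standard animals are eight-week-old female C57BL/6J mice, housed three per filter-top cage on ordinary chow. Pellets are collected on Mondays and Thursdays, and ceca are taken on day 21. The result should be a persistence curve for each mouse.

Most people reach for antibiotic water, but that disrupts the resident bacteria.

1. Pilot plain water in several cages, gavaging 10⁸ cells once. Lasting carriage has single-facility support, and unexplained clearance within days occurs elsewhere.
2. Plate samples undiluted. Expect only about 10³ CFU/g in cecum, or five colonies per 0.1 mL at 50 mg/mL.
3. Require a plateau, mostly positive mice on day 21 and negative saline controls, because early shedding may be passing inoculum.
4. If counts vanish, check viability and detection limits before considering antibiotics. The loss may well be real.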